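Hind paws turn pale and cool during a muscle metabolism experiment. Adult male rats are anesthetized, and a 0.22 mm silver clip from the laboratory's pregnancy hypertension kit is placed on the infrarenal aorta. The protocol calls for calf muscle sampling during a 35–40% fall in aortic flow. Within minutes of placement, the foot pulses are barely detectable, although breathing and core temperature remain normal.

Use a wider clip. In pregnant rats, 0.20–0.23 mm gaps are almost occlusive at placement, removing around 85% of aortic flow or more despite their reputation for 40%. Begin near 0.43 mm, treating that size as unverified in males. Under stable anesthesia, record with a transit-time probe on the aorta below the clip site for ten minutes before and five minutes after clipping. The percentage drop is 100 × (1 − flow after / flow before). Open the gap slightly if the drop exceeds 40%, and close it slightly if it is under 35%.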